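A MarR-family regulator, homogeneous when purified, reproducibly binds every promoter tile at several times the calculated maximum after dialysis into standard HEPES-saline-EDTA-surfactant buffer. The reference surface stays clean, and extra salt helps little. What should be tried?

My best bet is that the protein has oxidised during dialysis, since this buffer has no reductant. Even one cysteine per monomer can link MarR dimers through disulfides, and because SPR measures mass, these multimers can inflate the signal on every tile and hide the operator. Check the sequence, counting cysteines too far apart to pair within a dimer.

If there are any, pre-reduce an aliquot and repeat the screen with fresh 1 mM DTT in both running and dilution buffers, changing nothing else. Include an unrelated duplex. To confirm, look on a non-reducing gel for linked species that DTT removes. Purify future batches in 1 mM TCEP, but don't rely on carryover after dilution.

If there are no cysteines or reduction changes nothing, check for aggregation. Compare dialysed protein with a freshly diluted, undialysed aliquot on one tile and the unrelated duplex, and check both stocks by gel filtration or light scattering. Then consider these causes in order:

1. EDTA may have stripped a stabilising metal, as some family members bind zinc. Try fresh protein without EDTA, then with a few micromolar zinc if a metal site is plausible.
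2. The concentrated stock may not tolerate 150 mM salt without glycerol. Keep it in its purification buffer, spin it hard and dilute just before injection, since adding salt afterwards rarely reverses aggregation.
3. If it is still a clean dimer, it is probably coating the DNA. Titrate from 1 to 100 nM, capture less DNA and add 10 to 50 µg/ml poly(dI-dC) to the sample.

Success means binding on a few tiles only, up to about the calculated maximum. Specific binding can be weak, so try reduced protein at 10, 100 and 1,000 nM. Failing that, locate the site by gel shift with competitor DNA, followed by DNase I footprinting.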